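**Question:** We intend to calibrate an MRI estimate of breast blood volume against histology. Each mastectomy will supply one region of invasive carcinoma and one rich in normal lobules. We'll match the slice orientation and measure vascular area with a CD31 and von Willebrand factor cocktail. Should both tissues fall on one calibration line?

**Best answer:** Your reference assumes that the target looks alike in both places. Whatever exists in an unrecognised form drops out of a total. When plant cells attach sugars to a compound, for example, an assay for the original misses the whole converted pool.

Your hidden pool may be lobular capillaries. Normal regions would then show too little vascular area for their MRI signal, and you might blame the scanner.

Most of those capillaries can lack both your markers in sections yet stain for CD36, while carcinoma vessels are largely CD31-positive and CD36-negative. This hasn't held in every lab, so try CD36 and CD31 in separate channels on several specimens. Discard adipocytes, authenticate CD36-only profiles by red cells and laminin, and fit your line using vessels positive for either.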